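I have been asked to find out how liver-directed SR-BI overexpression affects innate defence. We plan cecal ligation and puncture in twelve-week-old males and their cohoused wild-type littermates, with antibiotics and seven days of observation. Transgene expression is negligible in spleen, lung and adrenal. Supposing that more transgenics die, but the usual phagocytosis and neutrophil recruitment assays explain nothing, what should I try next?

Different gut flora would be most people's suspect, but cohoused littermates make that unlikely.

What catches my attention is that we are increasing one organ's draw on something carried in the blood. Any tissue living off that supply can suffer, whether or not it expresses the transgene, and may fail only when demand rises.

Here the supply is HDL cholesterol, which mouse adrenals store for making steroids. Liver SR-BI overexpression can leave those stores almost empty at rest, probably through diversion, and blunt the corticosterone rise in sepsis. I could spend months seeking an immune explanation for endocrine deaths.

So I would next stain adrenal cryosections with Oil Red O, at baseline and 24 hours, and compare septic corticosterone in about eight mice per genotype. Then I would repeat survival with steroid and vehicle arms in both genotypes. Treatment is 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, subcutaneously straight after surgery, with half doses daily for four more days. Because steroids can close a gap by harming controls, I will count it as rescue only if treated transgenics outlive transgenics given vehicle.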